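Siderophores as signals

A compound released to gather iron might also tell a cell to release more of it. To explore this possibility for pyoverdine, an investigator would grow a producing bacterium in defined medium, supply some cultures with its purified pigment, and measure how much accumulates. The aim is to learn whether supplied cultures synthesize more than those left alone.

Stimulation is hidden when the control is already induced. In Pseudomonas putida GB-1 in neutral phosphate-succinate medium, 2 µM FeCl3 induces synthesis, so adding the strain's pyoverdine appears merely to repress it. Fresh 2 µM FeSO4 keeps synthesis negligible and exposes the stimulation. In other systems, regard the salt as potentially important. Grow triplicates with 0, 1 and 10 µM pyoverdine for two days, convert supernatant A400 to concentration (ε = 19,000 M⁻¹ cm⁻¹), and subtract the addition. By default, supply the iron as freshly dissolved FeSO4 at 2 µM.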